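Is the hottest furnace the most revealing? Analysts detect fluorine by heating samples until light-absorbing gallium fluoride forms. Going hotter still lowers the reading from calcium-rich samples, probably because freed calcium takes up fluorine. A setting chosen to ensure completeness can thus cost signal, and cost some samples more than others.

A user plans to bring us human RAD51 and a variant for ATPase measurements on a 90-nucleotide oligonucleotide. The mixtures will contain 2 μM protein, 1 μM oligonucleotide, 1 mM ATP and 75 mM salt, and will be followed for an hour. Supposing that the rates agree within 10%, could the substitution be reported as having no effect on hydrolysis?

Here too, something that promotes the reaction is set far beyond need, where it may reduce output unevenly. Read DNA for heat and the two proteins for different samples. The oligonucleotide supplies 90 μM nucleotides, or 45 per protomer, so agreement might reflect a handicapped wild type.

On long ssDNA, RAD51 passes through a maximum near three nucleotides per protomer, and excess can disguise a nearly twofold loss of turnover. Oligonucleotides may give a plateau, so we ask users to find out. Test each protein from 0 to 30 nucleotides per protomer, sampling closely around three, here about 67 nM oligonucleotide. Report both maximal rates and their positions, and follow any shift toward more DNA with a binding assay.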